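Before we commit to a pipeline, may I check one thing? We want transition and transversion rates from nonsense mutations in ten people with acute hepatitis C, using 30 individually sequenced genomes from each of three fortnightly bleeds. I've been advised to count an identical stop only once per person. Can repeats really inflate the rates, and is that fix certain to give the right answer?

Yes, identical stops can recur within an acute hepatitis C infection, and yes, counting copies of one mutation inflates its substitution class. With thirty genomes per bleed and ordinary error rates, one origin is the likeliest explanation.

The fix is reasonable, but it is not known to deliver more accurate rates. It leaves in reverse transcription errors and inherited stops that you sample just once. At editing hotspots it does harm: APOBEC3 stops in HIV-1 cellular DNA recur independently, and merging can throw away more than half.

So begin with an editing screen, including G-to-A changes at tryptophan codons, and rate those sites separately. For other repeats, estimate chance copies as genome count times the substitution's typical rate. A large excess found in only one of your ten people counts once across bleeds. Anything else gets separate analysis and, like the editing sites, is merged only with evidence of common ancestry.

Build the pipeline that way, and publish each transition and transversion rate with its unmerged counterpart.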